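Plan for lower RNA integrity in warm-afterripened seeds

In at least one strongly dormant red rice, seeds afterripened dry for 16 weeks at 30 °C, then dehulled and imbibed, give an RNA Integrity Number (RIN) about two units below that of dormant seeds stored frozen: roughly 6–7 against 8–9. The afterripened seeds still germinate fully. Treating these samples as failed preparations, or applying a cutoff of 7 or 8, could cost you the whole afterripened group.

RIN is low both after 8 hours in water at 30 °C and after 8 days at 10 °C, so do not count on longer soaking to close the gap. Imbibed dormant seeds keep a high RIN. With other genotypes, species or storage conditions, allow for a gap and measure it early.

The cause is unproven. RNA could break during warm storage, or survive storage and be cut during imbibition or, less likely, extraction. Whichever is right, RIN is confounded with dormancy status, and you should report it that way.

By default, budget for the gap and ask your sequencing facility beforehand to accept values near 6. Run a pilot extraction on both lots side by side, imbibed as in the real experiment.

If the pilot shows a gap, check the extraction before accepting it, since consistent values and intact dormant controls do not rule out damage at that step. Re-extract spare powder from both lots by a second method suited to starchy seeds. If the afterripened RIN recovers, use that method for both groups. If it stays low while the dormant RIN stays high, proceed with the lower RIN.

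Samples at RIN 6–7 can give usable RNA-Seq libraries, with about as many detected transcripts as dormant samples and similar most abundant transcripts. One workable recipe is the TruSeq RNA kit with 1 µg of total RNA for every sample in both groups.

Compare transcript numbers, top transcripts and clustering across groups to catch gross distortion. Overall expression in afterripened seeds diverges strongly from that in dormant seeds after 8 hours at 30 °C, but less after 8 days at 10 °C, so low RIN alone is unlikely to explain the divergence. Bias in individual transcripts remains possible, so inspect read coverage along those your conclusions depend on.

If your pilot shows no gap, or a second method removes it, keep your usual cutoff. Otherwise, sequence the RIN 6–7 samples alongside the dormant ones and report the confound.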